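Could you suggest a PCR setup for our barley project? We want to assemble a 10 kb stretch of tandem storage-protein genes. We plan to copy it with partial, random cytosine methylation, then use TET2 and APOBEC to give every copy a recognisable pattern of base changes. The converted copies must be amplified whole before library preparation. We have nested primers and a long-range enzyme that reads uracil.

Put 5-methyl-dCTP in the PCR after conversion, as well as in the initial copying. With standard dNTPs, converted DNA of this length gives little or no product, whereas it amplifies efficiently with the methylated nucleotide. That is known only from a passing observation at one human locus, so check it in barley. Confirm that your enzyme accepts the nucleotide, then divide one converted sample between reactions with and without it, matching total cytosine nucleotide, magnesium and cycling. Try 1:1 with dCTP first, since the best ratio is unknown. Adopt the additive if the full-length band is stronger.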